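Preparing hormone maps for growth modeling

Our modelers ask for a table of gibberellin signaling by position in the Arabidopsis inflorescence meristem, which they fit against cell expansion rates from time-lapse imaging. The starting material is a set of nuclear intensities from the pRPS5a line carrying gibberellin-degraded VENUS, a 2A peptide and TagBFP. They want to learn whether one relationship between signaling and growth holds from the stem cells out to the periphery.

Do not export raw ratios as signaling. Even degron-free VENUS-2A-TagBFP under pRPS5a reads low at the meristem center. A model could mistake this for strong signaling in slowly growing cells and conclude that stem cells respond differently.

1. Obtain a nondegradable line first, because the dip has no established cause and its size must be measured here. Match promoter, fluorophores, linker and localization. Make both insensitive-degron and degron-free versions, since the closer match may be silenced, and verify meristem expression in the generation being imaged.

2. Acquire control and sensor under the same conditions, and compute R = VENUS/TagBFP per nucleus in a single layer. Register by center, ideally with CLV3, and by primordia, so that equivalent cells are compared.

3. Normalize every control meristem to its peripheral median to remove overall differences between plants. Average matched positions to get B(x). Keep bins narrower than the stem-cell domain, because coarse bins dilute the dip.

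4. Export C − R/B(x), using one constant above all ratios, such as 3, so that larger values mean more signaling. Send the baseline and sensor maps side by side. Tell the modelers that the division is an unvalidated correction that assumes equal multiplicative bias in both lines. Regions with a flat baseline can be read without it.

5. Test the center before anyone fits it. From uncorrected R, calculate center/periphery for each plant, then divide the sensor mean by the control mean. Bootstrap plants from both lines, since plants are the independent units. Call central signaling elevated only if the quotient is convincingly below one. Lacking a control, flag the central values as unresolved.

6. Confirm that gibberellin lowers the sensor ratio and spares the control, since a responsive control would cancel real signal. Look for independent support, such as FRET imaging, because a real peak can accompany the artifact. Concentration and degradation may differ where receptor levels vary.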